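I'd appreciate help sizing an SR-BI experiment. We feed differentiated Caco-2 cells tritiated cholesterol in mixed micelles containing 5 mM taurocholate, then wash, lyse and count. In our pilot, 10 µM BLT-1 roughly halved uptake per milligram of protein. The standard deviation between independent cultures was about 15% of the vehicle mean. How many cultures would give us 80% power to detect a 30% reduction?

An ordinary power calculation will serve you well. The time to hold off is when the tracer is 22-NBD-cholesterol. In micelle-fed Caco-2 cells, that probe stays near vehicle level under BLT-1 treatment that cuts 21-methylpyrenyl-cholesterol uptake by over 60%, and no sample size repairs that. You are using tritiated cholesterol, which depends on its carrier and already responds in your pilot. Go ahead as follows.

1. Put the effect and variability on the same scale. With the vehicle mean set to 100, your target difference is 30 and your standard deviation is 15.
2. For a two-sided test at 5% significance and 80% power, use n = 2 × (1.96 + 0.84)² × (SD/difference)². This gives about four cultures per group. The approximation runs low for small samples, so use six, or a couple more if your pilot was small.
3. Count independently prepared cultures as replicates, and average any technical wells within each. Randomize treatment positions and match the solvent concentration.
4. Keep the pilot's micelle recipe, cell age, incubation time and washes, so that its variance remains relevant. Confirm that treated monolayers stay healthy.
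5. Count the lysates, subtract background, correct for counting efficiency and divide by protein content.
6. Compare groups with a two-sample t test, or include the run as a block if you spread the work over several days. Report the reduction with its confidence interval.
7. Read a clear decrease in the usual way, as BLT-1-sensitive cholesterol uptake consistent with an SR-BI contribution.

Findings on sterol probes and inhibitors vary between labs, so check that your pilot effect holds in the fresh cultures. You have no need to add an NBD arm. It would require its own validation as a passive control, since its uptake can decrease with high-dose ezetimibe in Caco-2 cells or SR-BI deletion in mouse macrophages.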